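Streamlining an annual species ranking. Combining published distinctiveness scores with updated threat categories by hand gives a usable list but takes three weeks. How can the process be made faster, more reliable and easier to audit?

I'd replace the manual merge with one R or Python script and a permanent table linking names between sources. Name matching is probably most of your three weeks, and this way each decision is made only once. Allow a week or two to build it, then a few days a year.

- Save dated, unedited copies of the distinctiveness scores and the Red List export, recording both versions. The IUCN API, through rredlist, can automate the download.
- Link each scored species to its IUCN taxon ID. Accept exact matches, but review synonyms, splits and lumps by hand, since a name can survive a split while its meaning changes.
- Keep overrides in a separate file with the reason, author and date.
- Fix the formula and your rules for ties, Data Deficient and unassessed species in advance.
- Flag scores imputed for species missing from the tree, as they can run high or low. The bias varies by method and clade, so check any that could change your list against a newer dated tree.
- Make the script stop on duplicate IDs, unknown categories or unexplained losses of species.
- Generate a report of entries, exits and big movers with their causes, so reviewers need only check the changes.

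Run last year's inputs first and explain every difference from the manual list. Then keep the code in Git, lock package versions and archive each release.

If nobody codes, Excel's Power Query handles the same joins repeatably. If your group has a current published EDGE list that suits your purpose, simply filtering it is quicker still.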